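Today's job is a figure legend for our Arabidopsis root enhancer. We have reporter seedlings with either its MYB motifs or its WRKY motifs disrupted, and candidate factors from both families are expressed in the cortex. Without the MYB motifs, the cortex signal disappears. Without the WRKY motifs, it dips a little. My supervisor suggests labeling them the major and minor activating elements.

I can't justify either label yet. The MYB motifs might exist to stop repression through the WRKY motifs, which would look unimportant as long as that protection held. I'll disrupt both in one construct and image all four versions together against a reference reporter. The number I need is the double minus the MYB mutant. If it is clearly positive, the WRKY motifs mediate repression that the MYB motifs normally prevent. If the roots stay dark, activation remains plausible, though I will have tested only one candidate repressor. The legend waits for those plants.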